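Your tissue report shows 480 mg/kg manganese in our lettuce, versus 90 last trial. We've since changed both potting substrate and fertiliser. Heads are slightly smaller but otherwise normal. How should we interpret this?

The lettuce is taking up excess manganese. At 480 mg/kg dry weight it is above the usual range of roughly 30 to 250, although that alone doesn't prove it caused the smaller heads.

The likeliest explanation is a lower root-zone pH, from less lime or more ammonium, followed by a manganese-rich substrate such as bark. Test pH and extractable manganese in used and unused mix, and compare the fertiliser labels. If pH is below 5.5, lime to about 6.2 and use mainly nitrate feed, with about 0.5 mg/L manganese.

Check that you sampled leaves of the same age, since older ones accumulate more. If the cause remains unclear, grow both substrates with both fertilisers, five pots per combination, and compare head weight and tissue manganese.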